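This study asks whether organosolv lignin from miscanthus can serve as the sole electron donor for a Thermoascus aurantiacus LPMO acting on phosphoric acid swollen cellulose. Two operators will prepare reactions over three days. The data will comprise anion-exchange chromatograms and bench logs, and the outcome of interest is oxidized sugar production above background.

The primary analysis will include only reactions in which dry lignin, cellulose, buffer and enzyme were combined in a single session. Operators will log wetting and enzyme addition times, keep that interval short and constant, and reschedule any delayed run in full.

Pooling tubes regardless of history could understate donor activity. Although dissolved phenolics probably mediate reduction, day-long warm pre-incubation with cellulose can lower output from an unseparated mixture, and lignin that has been soaked and washed retains only trace activity.

Reactions will contain 10 mg/mL lignin, 2% w/v cellulose and 25 mg enzyme per gram of cellulose, shaken at pH 5 and 50 °C for 24 hours. Summed oxidized peak areas will be compared with no-enzyme and no-donor controls. A 1 mM ascorbate reference will confirm that the enzyme is active.

Since timing has been little studied and reports conflict, separate replicates will be held for a day at 50 °C before receiving the same 24 hours with enzyme. We will calculate R = (held area − held blank)/(fresh area − fresh blank). Holds will remain excluded unless R is close to or greater than one.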